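A solid that is supposed merely to hold your sample can also gather molecules from solution.

Consider loading RNA into tiny membrane vesicles with an electric pulse. The vesicles sit on beads, and the beads themselves take up RNA, some of which survives washing and digestion. Even unpulsed samples therefore appear to contain cargo.

Or consider pulling on a protein chemically tethered to a bead. Beads made without the tether can still grip a target filament once, probably through loosely stuck protein that then tears away. Counting them exaggerates the number of working beads. In both cases, material on the support passes for success.

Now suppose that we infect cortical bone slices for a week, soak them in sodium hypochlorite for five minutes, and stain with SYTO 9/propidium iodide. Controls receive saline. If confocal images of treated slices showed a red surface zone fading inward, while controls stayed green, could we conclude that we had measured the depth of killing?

Here too, we measure the support along with its contents, so anything it retains joins the result. Bone corresponds to the beads and dye to the stray RNA or protein, and the error would favour the disinfectant. There is one difference: our treatment may create the stickiness, so saline controls cannot reveal it.

In root dentin, another mineralised collagen, hypochlorite can produce just this red gradient without bacteria, especially alongside EDTA, probably because eroded matrix retains dye. For bone, that is grounds for suspicion only. Before claiming a killing depth, prepare slices without hypochlorite, put uninfected ones through the full treatment, and image matching depths at identical settings. If they redden and you cannot distinguish matrix from cells, report the fluorescence as confounded and measure killing by culture.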